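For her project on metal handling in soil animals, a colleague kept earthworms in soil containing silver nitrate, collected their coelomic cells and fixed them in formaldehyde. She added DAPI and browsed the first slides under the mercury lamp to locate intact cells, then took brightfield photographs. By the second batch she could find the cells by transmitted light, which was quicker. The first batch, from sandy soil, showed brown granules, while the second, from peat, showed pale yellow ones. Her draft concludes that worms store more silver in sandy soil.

**Review:** The conclusion is premature, because only the sandy-soil slides were searched under ultraviolet light. In fixed fly nephrocytes, about 10 seconds of mercury illumination through the DAPI filter changes yellowish silver inclusions to a lasting brown. Her browsing may have done likewise. Avoiding UV altogether would not be a good remedy, as pale deposits would go uncounted.

The effect is not established in earthworms, whose cells also carry natural pigments. She should photograph a spare peat slide before exposure and after a running total of 5, 10, 20 and 40 seconds, treating cells from silver-free worms in parallel.

If the browning is specific to silver, she should prepare fresh slides from both soils and locate all cells in brightfield. Each field, including any that seems empty, should get the shortest exposure that completed the darkening, with identical optics and no overlap. Brightfield stacks at fixed camera settings can then be compared, and nuclear images taken afterwards if the stain survives. A claim of more silver still needs chemical measurement, since shade is not a proven guide to quantity.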